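At a glance, I'd have taken a brightly dyed preparation of virus-like particles to mean well-labelled particles. Yet when dye is coupled to surface amines, a minority of cell-derived vesicles that purify alongside them can take nearly all of it. The bulk reading credits everything to the particles named on the tube.

My note from this is that purifying together doesn't make things behave alike.

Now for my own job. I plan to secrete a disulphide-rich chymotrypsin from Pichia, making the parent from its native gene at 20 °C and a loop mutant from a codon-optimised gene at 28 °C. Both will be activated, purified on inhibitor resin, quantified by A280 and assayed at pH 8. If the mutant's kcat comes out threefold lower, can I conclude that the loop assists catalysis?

I too would be assigning a bulk signal to one population, which overcounts it whenever others contribute. My A280 corresponds to the dye reading, and any poorly folded enzyme that still binds the resin corresponds to the vesicles. Since I divide by that total, the poorer preparation gets the lower kcat, and I could blame an innocent loop.

With enterokinase light chain made in E. coli, codon usage and expression temperature can shift the apparent kcat of an identical protein severalfold, even after inhibitor purification, probably through misfolding. In yeast this is only my suspicion, but it leaves a threefold drop unassignable. Making the parent both ways would test it.

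I'll build the mutant in the parent's gene, changing only the necessary codons, and express both at whichever temperature gives the parent higher specific activity. I'll titrate active sites if I can, and credit the loop only if the difference exceeds the spread among independent, matched preparations.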